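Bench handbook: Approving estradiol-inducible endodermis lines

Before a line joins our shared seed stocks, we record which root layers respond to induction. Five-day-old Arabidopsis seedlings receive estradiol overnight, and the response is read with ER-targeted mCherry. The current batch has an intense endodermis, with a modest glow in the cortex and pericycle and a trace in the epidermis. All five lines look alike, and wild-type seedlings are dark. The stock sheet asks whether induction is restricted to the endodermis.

1. Hold off on marking the lines as leaky. Some mCherry may miss the ER and spread through plasmodesmata. All five lines would share this behavior, and wild type controls only for autofluorescence.
2. Image the dim layers at high magnification in thin sections through their nuclei. Expose for those layers, because settings suited to the endodermis hide their detail.
3. Score each layer, since localization matters most. A network and a ring around a dark nucleus mean ER protein, while a filled nucleus and cytoplasm mean free protein. Haze crossing cell outlines suggests optical spillover.
4. Compare signal with distance from the endodermis. Fading free signal points to movement, but fading alone could be graded transcription.
5. Record induction only where ER signal is clear, allowing for inheritance through division. Mark cells with only free signal as probable recipients, although weak induction remains possible.
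6. Confirm with ER-targeted YFP under the same promoter. A halo that vanishes at comparable sensitivity was probably an artifact.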